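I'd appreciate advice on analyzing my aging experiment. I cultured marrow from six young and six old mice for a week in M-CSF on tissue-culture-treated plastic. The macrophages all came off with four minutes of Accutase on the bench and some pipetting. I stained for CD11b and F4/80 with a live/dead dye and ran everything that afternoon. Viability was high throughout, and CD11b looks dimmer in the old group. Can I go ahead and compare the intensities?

Yes, a standard comparison is appropriate. Harvesting becomes a concern for CD11b when macrophages cling so tightly, as GM-CSF cultures on treated plastic do, that the Accutase step gets warmed and prolonged. Staining can then fall, probably from proteolysis, and the remedy is a brief room-temperature digestion finished with a scraper. Your M-CSF cells released completely in four minutes without heating. That is within their usual three to five minutes, so you have no reason to repeat or change the harvest.

Check compensation, select live single cells, and draw a consistent macrophage gate that does not cut off the CD11b-dim cells. Inspect the histograms to see whether the whole population has shifted or a dim subset has grown. Take one median CD11b value per mouse, averaging any duplicate dishes. Plot all twelve values, compare the ages with Welch's t-test, and give the difference and its 95% confidence interval.

If the decrease holds, report lower surface CD11b staining in macrophages cultured from old mice, stating the dish type and harvest conditions.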